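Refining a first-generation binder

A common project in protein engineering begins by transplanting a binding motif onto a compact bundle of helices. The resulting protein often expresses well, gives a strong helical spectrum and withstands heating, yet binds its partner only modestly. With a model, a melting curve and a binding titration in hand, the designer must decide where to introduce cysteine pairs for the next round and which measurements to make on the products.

Such results can arise because spectra and melting curves report folding, while binding also demands precise helix placement. If only one molecule in thirty has that placement, a simple model puts the observed KD thirtyfold above the intrinsic value.

Crosslinking only around the motif overlooks the leverage of rigid helices. A disulfide between their remote ends may correct their alignment, and it can improve affinity more than tenfold, surpassing local crosslinks even in a parent melting around 70°C.

Therefore, survey every helix interface for Cβ spacings of about 3.5–4.5 Å and χ3 close to ±90°, leaving binding and motif-supporting residues intact. Build one variant bridging the remote ends of the motif's two helices, one bridged at the junctions, and one anchoring the motif to the remaining helix. Determine KD and off-rate for each monomer and the parent, including variants intended purely for stability, and rank them on those values.

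Support for this practice is narrow, and the mechanism is unproven. Expect smaller gains once the parent binds as well as the natural protein limited to the same contacts.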